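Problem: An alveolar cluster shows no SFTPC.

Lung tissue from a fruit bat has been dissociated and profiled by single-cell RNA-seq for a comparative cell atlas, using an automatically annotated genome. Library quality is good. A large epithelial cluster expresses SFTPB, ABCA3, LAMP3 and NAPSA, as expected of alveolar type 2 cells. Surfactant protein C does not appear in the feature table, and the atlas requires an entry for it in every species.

Possible cause: The gene may have been given another gene's name. Relaxing filters or browsing unnamed loci will not expose this, because the counts occupy a row that looks properly identified. Equine tryptase, apparently annotated as RET, is a precedent, although it proves nothing about a bat reference.

Action:

1. Define the type 2 cells using the markers that are present.
2. Order their enriched genes by fold change. SFTPC is normally very abundant, so concentrate on leading genes whose names are out of place in alveolar epithelium.
3. Translate those genes from your own reference and align the products with human SFTPC. Expect a precursor of roughly 200 residues with clear homology. Compare each with the protein its label implies as well. This step carries the most weight, since an unexpected gene can also be truly expressed.
4. Plot any match under its current symbol and confirm that it overlaps ABCA3 and LAMP3.
5. Report both names, and amend the gene mapping before converting orthologues for the atlas.

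If no candidate passes, record the marker as unresolved in this annotation. A missing symbol does not demonstrate gene loss.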